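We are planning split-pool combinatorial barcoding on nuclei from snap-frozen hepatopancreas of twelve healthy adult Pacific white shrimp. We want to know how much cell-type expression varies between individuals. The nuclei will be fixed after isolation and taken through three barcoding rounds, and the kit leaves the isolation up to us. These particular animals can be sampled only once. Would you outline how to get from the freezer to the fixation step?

Every barcode you read depends on a nucleus staying whole through all three rounds, and fixation cannot restore one that is already degraded. With this tissue, bench experience is that ordinary Tween-20 extraction gives unusable nuclei, although the detergent hasn't been singled out as the cause. Mincing without it gives smooth, round ones, so start there.

Thaw 10–50 mg directly in 1 mL of ice-cold, detergent-free salt buffer with BSA. Mince for a minute, then pipette for half a minute each with a P1000 and a P200. Strain through 40 µm and 20 µm meshes, rinse, add cold wash containing RNase inhibitor, and spin for five minutes at 500 g and 4°C. Resuspend, inspect in trypan blue, and fix promptly.

Before using the twelve, run matched pieces from two or three spare shrimp with and without 0.03% Tween-20. Adopt it only if intact nuclei per milligram are no lower. Good morphology doesn't ensure a good library, and your kit adds its own treatments, so check RNA and sequence a small batch taken through the entire workflow. Commit the twelve after that succeeds, reserving tissue from each.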